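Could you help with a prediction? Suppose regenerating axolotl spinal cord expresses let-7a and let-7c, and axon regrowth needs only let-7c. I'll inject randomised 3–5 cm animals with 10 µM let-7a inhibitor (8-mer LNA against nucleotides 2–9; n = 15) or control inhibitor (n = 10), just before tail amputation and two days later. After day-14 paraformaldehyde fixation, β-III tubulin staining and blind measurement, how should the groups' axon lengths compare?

Let's follow the inhibitor from the needle to the axon measurement. Some leaks out, some leaves with the amputated tail, and some enters the remaining spinal cord. Could too little stay? We would need to lose enough to leave most target microRNA free. That is possible, but LNA resists nucleases and we dose again during early regeneration, so useful inhibition is a reasonable expectation.

Inside the cell, what can it bind? Nucleotides 2–9 of let-7a read GAGGUAGU, and let-7c has exactly the same sequence there. Their difference lies near the 3′ end, which our 8-mer never touches. To spare let-7c we would need a strong preference for let-7a, and we have essentially none. Abundant let-7a could soak up some inhibitor, but both should be bound in similar proportions. We therefore lose let-7c activity, which regrowth needs.

Next we fix, stain and measure. Paraformaldehyde preserves the axons, and β-III tubulin labels old and new ones alike, so we measure from the amputation plane. Could growth catch up by day 14 as the inhibitor is diluted? That may narrow the gap, but an early delay should still leave a deficit while the tail is regrowing.

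So we should expect shorter axons in the let-7a inhibitor group than in controls, because let-7c is inhibited too. That would not show that let-7a is required. To separate them, we should disrupt the let-7a and let-7c precursor loci individually, covering any duplicate copies and confirming that the other microRNA is preserved.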